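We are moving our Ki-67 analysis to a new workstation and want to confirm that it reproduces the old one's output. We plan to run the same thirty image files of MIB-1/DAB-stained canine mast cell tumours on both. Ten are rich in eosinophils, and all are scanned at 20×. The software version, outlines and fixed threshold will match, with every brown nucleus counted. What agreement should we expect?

You are letting a single signal define a cell population in mixed tissue. Wherever other cells share such a signal, they swell the count, and their contribution is mistaken for that of the cells under study. In these tumours, granulocytes often stain weakly and nonspecifically, so your ten eosinophil-rich cases may well score too high on both machines.

To spoil your comparison, however, those extra nuclei would have to contribute differently on the two sides. Both workstations will apply the same rule to the same pixels. An eosinophil counted by one should be counted by the other, and you are asking only whether they agree.

Expect identical or practically identical counts, in inflamed and uninflamed cases alike. Keep your usual threshold, run all thirty files, and subtract the paired results. If any differ, look at the installation and the imported settings.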